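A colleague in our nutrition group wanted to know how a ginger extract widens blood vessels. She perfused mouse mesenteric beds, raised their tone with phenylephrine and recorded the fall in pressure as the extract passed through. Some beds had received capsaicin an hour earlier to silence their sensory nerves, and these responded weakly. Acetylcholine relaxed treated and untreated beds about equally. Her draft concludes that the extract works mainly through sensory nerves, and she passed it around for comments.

The conclusion goes beyond the control. In rat mesentery, the calcitonin gene-related peptide (CGRP) released by capsaicin can almost stop stimulated endothelial nitric oxide (NO) production within an hour. Prostanoids take over and hyperpolarization continues, so acetylcholine still works. An extract acting purely through NO could therefore give her result. That evidence comes from one laboratory's male rats, so she needs to check it in mice.

She should test NO separately in companion beds, with time-matched vehicle controls. After 15 minutes of 10 µM indomethacin, which stays in the perfusate, she should contract with 70 mM KCl replacing equimolar sodium and give 100 nM acetylcholine for one minute. This is done before capsaicin and an hour afterward. Reduced relaxation with a preserved NO donor response indicates an endothelial deficit.

She should then repeat the extract comparison at matched tone with indomethacin and 100 µM nitro-L-arginine, applied for at least 45 minutes. A remaining gap between vehicle and capsaicin supports nerve involvement. Until then, the draft should say "capsaicin-sensitive" and offer both explanations.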